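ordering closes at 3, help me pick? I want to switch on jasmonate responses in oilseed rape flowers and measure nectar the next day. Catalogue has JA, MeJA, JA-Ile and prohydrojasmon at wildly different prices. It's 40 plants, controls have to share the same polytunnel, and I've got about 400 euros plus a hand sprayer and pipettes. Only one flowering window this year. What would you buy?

Buy plain JA, 250 mg if the price allows, though 100 mg will do. The racemic grade is fine and should fit your budget. JA can increase nectar in oilseed rape, and it won't reach your controls as vapour. MeJA would be the cheap choice with separate tunnels, JA-Ile costs too much for spraying, and prohydrojasmon is a less proven bet for your only window.

1. Make 1 mM JA by dissolving 42 mg in 1 mL ethanol and bringing it to 200 mL with water containing 0.02% Tween 20. Give controls the same mix without JA.
2. Randomise 20 plants to each group, and mark buds about to open so you sample flowers of equal age.
3. Spray about 5 mL per plant onto the racemes, controls first. Apply JA outside the tunnel, or behind a screen if the plants can't move.
4. Once dry, cover the racemes with mesh bags so insects can't take the nectar.
5. At 24 hours, sample about five flowers per plant, alternating groups, and analyse plant means.

Add 1 and 5 µL microcapillaries, Tween and bags to today's order if you lack them. Try 0.5 and 1 mM on a few early spare plants to check for petal damage and practise collecting.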